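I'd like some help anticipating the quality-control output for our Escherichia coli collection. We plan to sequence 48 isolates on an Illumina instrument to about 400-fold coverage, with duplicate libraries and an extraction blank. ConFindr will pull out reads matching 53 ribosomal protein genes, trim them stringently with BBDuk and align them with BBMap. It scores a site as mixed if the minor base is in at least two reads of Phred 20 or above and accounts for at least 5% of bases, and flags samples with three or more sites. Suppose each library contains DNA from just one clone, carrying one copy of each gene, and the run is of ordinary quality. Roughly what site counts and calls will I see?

My first question is whether depth alone could manufacture second alleles. The 53 genes span roughly 20,000 bases, and at 400-fold coverage many positions will show the same wrong base twice, so a two-read rule alone would flag pure samples. But a site must also reach 5%, which means about 20 matching errors, or 15 if trimming leaves 300 reads. Even at 1% error, the Phred 20 limit, I'd expect only one or two reads per wrong base, and most retained bases are roughly ten times better. Random errors essentially never bridge that gap, and greater depth makes it harder.

Systematic errors concern me slightly more, since difficult motifs or misaligned read ends can repeat a mistake. However, stringent trimming removes much of this, and single-copy genes offer little scope for mismapping. I could see an occasional site surviving, but rarely three. Index misassignment on an ordinary run contributes around 1% or less, also well short of the threshold.

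So I expect zero mixed sites in most libraries, occasionally one or two, and all 48 isolates called uncontaminated, with duplicates agreeing on the call. The blank should have too few matching reads to assess.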